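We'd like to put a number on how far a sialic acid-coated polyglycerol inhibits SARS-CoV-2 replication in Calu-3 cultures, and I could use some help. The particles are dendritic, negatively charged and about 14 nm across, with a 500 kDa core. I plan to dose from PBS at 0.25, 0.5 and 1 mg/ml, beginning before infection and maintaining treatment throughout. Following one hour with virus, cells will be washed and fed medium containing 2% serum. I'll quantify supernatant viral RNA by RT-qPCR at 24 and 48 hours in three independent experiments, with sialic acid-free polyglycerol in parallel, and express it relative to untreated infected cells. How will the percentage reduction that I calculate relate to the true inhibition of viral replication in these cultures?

Let's start with amounts. If the coated particle weighs roughly 1–2 MDa, our doses are about 0.1–1 μM, or around 10¹⁴ particles per ml. Even 10¹⁰ virions per ml would barely deplete that, and we replace the compound after washing, so it should not run out.

Could we simply be killing cells? A tenfold fall in output would require losing most of the monolayer's productive capacity. Polyglycerol and sialic acid are generally well tolerated, and an anionic, hydrophilic surface lacks the usual means of disrupting membranes. That makes toxicity an unlikely explanation, which we can confirm with viability in uninfected treated wells.

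Next we follow the polymer into the assay. A 100 μl sample contains up to 100 μg, and some polyanions inhibit RT-qPCR, which our uncharged control would miss. A delay of one cycle would mimic 50% inhibition, and 3.3 cycles would mimic 90%. However, extraction should remove most of it, and sialic acid carboxylates are generally much weaker polymerase binders than heparin's sulfates. We would not expect a large artefact from purified RNA. Adding the top dose to untreated infected supernatant just before extraction checks this directly.

Finally, we compare timescales. A replication cycle takes roughly 8–12 hours, so both samples reflect several rounds, and inhibition compounds across them. Untreated cultures may plateau by 48 hours, letting treated ones catch up. Leftover inoculum also sets a floor, but after washing and a hundredfold or greater rise, it matters only near 99% inhibition. A post-wash sample will locate that floor.

We should therefore expect the percentage to be a fair measure of the reduction in cumulative virus output at each time, including any effect on entry and spread. We can report it by dose and time, alongside the log reduction, and favour 24 hours if the controls have plateaued by 48.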